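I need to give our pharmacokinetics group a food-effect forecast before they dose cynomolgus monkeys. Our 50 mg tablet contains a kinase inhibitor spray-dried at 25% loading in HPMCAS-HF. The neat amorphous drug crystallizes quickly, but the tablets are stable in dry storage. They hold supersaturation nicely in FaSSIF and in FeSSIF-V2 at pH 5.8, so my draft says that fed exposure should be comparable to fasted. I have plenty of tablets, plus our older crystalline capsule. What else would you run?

Hold that forecast until you have measured release at pH 5.0 and 5.5. The fed monkey intestine is reportedly around pH 5–6, and HPMCAS-HF barely dissolves at the lower end. A meal can also keep the tablet in the stomach for five hours. Your drug could crystallize inside the wet matrix, after which higher pH downstream may not rescue it.

1. Make FeSSIF-V2 at pH 5.0, 5.5, 5.8 and 6.0, with the composition otherwise unchanged. Run each separately in triplicate, including FaSSIF for comparison and the capsule as a control.
2. Determine crystalline solubility, Cs, in every medium. Load at least about twice Cs, and convert dissolved concentration, C, to S = C/Cs.
3. Follow whole tablets for about five hours at 75 rpm. Using 150 rpm can hide gelling and slow disintegration.
4. In another run, put tablets in gastric medium before intestinal medium. An hour can be enough to start crystallization.
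5. Check the leftover solids by powder X-ray diffraction or microscopy to see whether the drug has crystallized or is merely slow to release.
6. Judge all four pH levels together. If S remains near or below 1 at 5.0–5.5 while the capsule is unaffected by pH, write that food may reduce AUC and Cmax and make Tmax much later and more variable. Do not discard those curves as artifacts. Crystals reinforce the warning, while supersaturation at every pH reduces the concern.
7. Confirm with a fed/fasted crossover of both products. Collect blood through 48 hours, including times between 8 and 24 hours. A delay far exceeding the capsule's points to the formulation.

Leave percentages out of the forecast. The supporting evidence is limited, and the pH explanation has not been confirmed in the gut, so only the crossover can tell you the size of any effect.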